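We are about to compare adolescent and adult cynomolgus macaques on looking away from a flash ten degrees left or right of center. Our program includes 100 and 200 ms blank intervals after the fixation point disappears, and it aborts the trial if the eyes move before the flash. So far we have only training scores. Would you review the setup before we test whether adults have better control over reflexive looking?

Change the abort rule so that fixation offset permits movement. Enforced waiting discourages saccades launched about 100 ms after the flash, when capture is strongest. Keep all fast responses and plot each monkey's accuracy against flash-to-saccade time, using several thousand trials, because overall scores confuse capture with lapses and waiting. Compare when the curves climb back to 75% and how far they fall below chance. Read lapses solely from each group's plateau. Results differ between labs, so confirm this shape in your own animals first.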